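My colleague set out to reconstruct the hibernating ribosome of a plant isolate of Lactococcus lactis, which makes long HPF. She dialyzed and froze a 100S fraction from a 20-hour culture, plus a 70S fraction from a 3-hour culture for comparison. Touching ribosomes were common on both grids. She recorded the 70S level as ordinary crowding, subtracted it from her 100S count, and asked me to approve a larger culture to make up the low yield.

I would withdraw the subtraction before growing anything. Her comparison sample may be full of the very particles she wants. Long HPF forms a stable dimer, and a single ribosome carrying it probably picks up an empty ribosome sometime after the fraction is collected. Subtracting those pairs understates her yield and writes off a usable dataset.

She should mark dimers (D) and monomers (M) in a subset from each grid and report 2D/(2D+M) separately, as a description of the grids rather than the cells. Real pairs will repeatedly meet through their 30S subunits, although their rotation may vary. She should next pick both datasets, manually if the software disagrees with her marks, and classify the particles together with their origins recorded. If the classes draw on both samples, she can merge them and refine with a soft mask around one ribosome.

A proper blank requires an HPF knockout. Since the timing of pairing is unproven, I would also spin her leftover dialyzed 70S through another gradient and look for a 100S peak.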